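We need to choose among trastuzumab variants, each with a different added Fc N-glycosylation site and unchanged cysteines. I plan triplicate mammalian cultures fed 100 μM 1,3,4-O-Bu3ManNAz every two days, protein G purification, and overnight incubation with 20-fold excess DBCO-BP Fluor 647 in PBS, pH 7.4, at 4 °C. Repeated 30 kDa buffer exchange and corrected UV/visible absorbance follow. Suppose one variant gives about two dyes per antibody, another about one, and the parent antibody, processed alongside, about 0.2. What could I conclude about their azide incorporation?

You could conclude that both variants incorporate substantially more accessible azide than the parent, and that the first carries roughly twice as much as the second. Provided the triplicates agree, it is the better candidate for conjugation.

DBCO can react slowly with free thiols, dye can stick to protein, and some label could sit on the native Fc glycan. However, the parent shares the cysteines, native glycosylation site, feeding and cleanup, so its 0.2 dyes per antibody gives a reasonable measure of all these together. Subtracting it leaves about 1.8 and 0.8, preserving the ranking. Background would have to rise five- to tenfold to explain the signals, which is implausible with unchanged cysteines. ManNAz feeds mainly into sialic acid, and any minor diversion into other sugars would still be azide incorporation.

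The extra labelling is therefore reasonably attributed to the added glycans. Report it as average click-accessible azides per antibody, remembering that each antibody has two copies of the added site and that unreacted azides go uncounted.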